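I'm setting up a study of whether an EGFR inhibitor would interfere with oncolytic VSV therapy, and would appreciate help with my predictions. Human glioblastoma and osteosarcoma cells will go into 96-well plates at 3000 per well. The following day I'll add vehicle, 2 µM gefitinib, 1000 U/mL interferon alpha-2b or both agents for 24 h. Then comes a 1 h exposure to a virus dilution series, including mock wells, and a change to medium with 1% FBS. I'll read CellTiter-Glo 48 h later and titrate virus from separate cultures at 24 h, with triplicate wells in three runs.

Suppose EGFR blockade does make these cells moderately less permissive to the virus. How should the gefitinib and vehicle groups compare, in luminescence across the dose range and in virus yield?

Besides blocking EGFR, gefitinib could slow growth or lower ATP per cell, and CellTiter-Glo would register either. Fewer cells would also make less virus. At 2 µM for 24 h, however, most glioblastoma and osteosarcoma lines show modest growth inhibition at most, with outright toxicity generally requiring higher concentrations. A loss of roughly 10–20% of cells would shift titre by only about 0.1 log, whereas mimicking a severalfold drop would require losing most of the culture or its biosynthetic capacity. Your gefitinib-treated mock wells would reveal that, and normalising each group to its own mock removes the baseline difference. Toxicity would also tend to lower luminescence, while protection raises it.

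The medium change deserves a thought too, because it removes a reversible inhibitor, and 1% FBS supplies less growth factor. Both could narrow the difference during later rounds of infection. However, the cells meet the virus straight after a full day of blockade, gefitinib accumulates in cells and leaves gradually, and VSV completes its first cycle within hours. An early handicap should therefore carry through as delayed spread, although the result will describe pretreatment rather than continuous dosing.

I would expect gefitinib to shift the mock-normalised killing curve to the right, so that more virus is needed to halve luminescence. The groups should be similar with no or very little virus, separate at intermediate doses with higher luminescence under gefitinib, and converge near the floor at doses that overwhelm partial resistance. Raw mock signals may be slightly lower with gefitinib. Virus yield at 24 h should also be lower, roughly severalfold, and clearest at a low inoculum where vehicle cultures have not yet plateaued. Protection will probably be weaker than with interferon in responsive lines. That pattern would indicate that gefitinib pretreatment partly antagonises VSV oncolysis.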